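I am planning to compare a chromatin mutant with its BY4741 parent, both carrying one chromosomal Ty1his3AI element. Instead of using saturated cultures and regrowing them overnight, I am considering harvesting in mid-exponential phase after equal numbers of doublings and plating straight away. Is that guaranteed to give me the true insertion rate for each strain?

No, but it is the right default. Without it, growth history can masquerade as a mutant effect: early stationary cultures can read roughly sixfold lower in apparent rate, and regrowing stationary cells overnight at 30°C can reduce the His+ fraction. Your plan gives higher numbers, but higher isn't necessarily truer. Older cultures might lose cells with real insertions, or younger ones might contain intermediates that only finish inserting on the plate. Make the switch, state the phase and doublings, and call your results apparent retromobility rates.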